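A parasitologist would naturally take a clean sequence trace to mean a single infection. But I've read that primers designed for Hepatozoon, a reptile blood parasite, prefer its relative Schellackia when both are present. The favoured product swamps the other, and Hepatozoon goes unrecorded until an independent test finds it.

What I take from this is that a method can make a mixture look simple by recovering one part much better than the rest.

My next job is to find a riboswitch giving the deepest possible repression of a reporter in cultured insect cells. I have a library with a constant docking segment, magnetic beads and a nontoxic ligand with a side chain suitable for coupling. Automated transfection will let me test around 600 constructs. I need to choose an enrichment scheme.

If I pick Capture-SELEX, I too will see a mixture through one recognition event. The capture oligonucleotide is my primer, easily docked aptamers are my Schellackia, and aptamers that fold up their docking segment are my Hepatozoon. A pool converging neatly on one moderate switch could fool me into stopping.

The parasitologist knows what to retest for, whereas I don't know my missing sequences. I therefore need a second selection.

Capture works against aptamers with buried docking segments, and limited evidence from yeast says these can include the strongest regulator. I can only suspect that for insect cells. I'll run seven capture rounds beside ten rounds on a ligand column, keeping the arms apart. About 400 constructs will come from late column pools, however inert they seem overall. If a confirmed outlier beats the capture hits yet hybridises poorly, that will bear the suspicion out.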